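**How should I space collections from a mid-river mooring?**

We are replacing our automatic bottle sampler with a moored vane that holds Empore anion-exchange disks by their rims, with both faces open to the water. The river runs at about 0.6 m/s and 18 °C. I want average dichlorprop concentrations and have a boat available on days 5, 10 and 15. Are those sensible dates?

**Best answer:** Change the holder before booking the boat. Unprotected disks in a brisk current can start deteriorating physically in roughly seven days, so your second and third collections may be hard to handle or extract at all. Keep the present vane for yes-or-no detection over one to four days. That lifetime is only a guide, and you can check it by hanging spares from your mooring.

For averages, shield both faces with 0.2 µm polyethersulfone membranes and calibrate that exact arrangement, because rates from other holders will not simply transfer. Run a time series in spiked river water at similar flow and temperature, replacing the water before 10% is cleared. Fit M(t) = M∞(1 − exp(−kt)), then regress mass on time up to ln(2)/k. Dividing that slope by the mean measured concentration gives Rs, and your river average is M/(Rs × t).

Let that calibration set your dates. Some herbicides reach half of equilibrium within about six days despite the membrane, so wait longer than your half-time only if later points barely move the slope.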